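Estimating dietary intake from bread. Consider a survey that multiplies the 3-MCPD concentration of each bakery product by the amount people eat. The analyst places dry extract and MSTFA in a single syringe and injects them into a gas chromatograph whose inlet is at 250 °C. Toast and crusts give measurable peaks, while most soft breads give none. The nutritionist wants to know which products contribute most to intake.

A quick calculation could understate the contribution of soft bread, which is eaten in quantity. MSTFA boils around 130 °C and probably escapes a hot liner before silylation finishes, leaving low concentrations undetected. Remeasure with the inlet near 100 °C, where response is usually better but still below half that of complete derivatization. A programmable inlet can reach about half by climbing from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. Calibrate identically with labeled 3-MCPD. Since reports conflict, confirm the optimum by scanning temperatures on your own instrument.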